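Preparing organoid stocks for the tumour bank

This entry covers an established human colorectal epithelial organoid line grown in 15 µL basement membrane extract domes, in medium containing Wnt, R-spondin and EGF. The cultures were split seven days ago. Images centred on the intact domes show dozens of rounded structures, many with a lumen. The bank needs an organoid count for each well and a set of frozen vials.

Count and harvest from the domes in the usual way. A wider search is needed in adult pheochromocytoma cultures, where cells can migrate out over weeks and form organoids beyond the matrix, leaving a misleading dense cluster inside. This is an established colorectal epithelial line, whose organoids grow within the matrix, so the dome holds the material you want.

1. Image through the full depth of each dome, because organoids lie in different focal planes.
2. Count intact organoids above one fixed size threshold, so that wells can be compared and debris is excluded.
3. Aspirate the medium from the side of the well, which avoids tearing the gel.
4. Add cold recovery solution and keep the suspension on ice, since cold helps release organoids from the matrix.
5. Spin gently and wash the pellet, because leftover gel makes it harder to divide the material evenly.
6. Resuspend in freezing medium and cool at about 1 °C per minute to limit ice damage. Label each vial with its line, passage and count so that it can be traced.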